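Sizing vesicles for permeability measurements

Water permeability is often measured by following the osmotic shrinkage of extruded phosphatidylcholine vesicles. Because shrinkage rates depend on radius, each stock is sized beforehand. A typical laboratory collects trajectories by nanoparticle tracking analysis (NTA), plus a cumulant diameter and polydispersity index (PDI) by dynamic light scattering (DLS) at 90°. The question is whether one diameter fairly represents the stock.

Most workers first translate the NTA histogram into intensities using the thin-shell scattering formula. Although reasonable in principle, this makes broad stocks look narrow. The resulting relative variance commonly lies about 40% beneath the PDI, and the average sizes match no better. The formula probably acts as a window that discounts both small and large vesicles.

Work with the number distribution itself. Reconstruct it by iterative maximum likelihood from a flat first guess, until chi-squared between measured and predicted mean squared displacement histograms changes by less than 1%. Divide each bin count by the total to obtain pᵢ at diameter dᵢ. Set m = Σpᵢdᵢ against the DLS diameter and RV = Σpᵢ(dᵢ − m)²/m² against the PDI. Report replicates, state the weightings, and consult both widths before treating a stock as uniform.

The widths ordinarily differ by no more than about 0.05, although agreement does not prove accuracy. The evidence covers only extruded phosphatidylcholine at 90°. For other systems, evaluate both weightings against DLS on several preparations.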